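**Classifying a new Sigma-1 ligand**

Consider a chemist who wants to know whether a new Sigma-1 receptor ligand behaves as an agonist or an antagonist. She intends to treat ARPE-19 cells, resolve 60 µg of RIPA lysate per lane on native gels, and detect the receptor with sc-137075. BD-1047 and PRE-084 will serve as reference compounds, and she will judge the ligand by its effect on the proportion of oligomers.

A native gel separates complexes that survive extraction, and the blot displays whatever the antibody binds among them. Here that yields a lower region of protomers and possibly dimers, a middle region of oligomers, and a top region of background that remains in knockout cells. Although the antibody is clean after SDS-PAGE, treating all three native regions as receptor inflates the oligomer fraction.

The essential step is therefore to run knockout lysate on the same native gel and quantify only the regions it lacks. Where no knockout exists, the shift from lower to middle caused by BD-1047 supplies an interim assignment. The oligomer fraction is O/(O + P), with O the middle intensity and P the lower.

A ligand that raises this fraction, as 2 µM BD-1047 does in three hours, behaves like an antagonist. An agonist alone at 2 µM may do nothing obvious. One workable test is to combine 50 µM ligand with 0.05 µM BD-1047, using PRE-084 as the positive control. Read a fraction below that of BD-1047 alone as agonist-like behavior.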